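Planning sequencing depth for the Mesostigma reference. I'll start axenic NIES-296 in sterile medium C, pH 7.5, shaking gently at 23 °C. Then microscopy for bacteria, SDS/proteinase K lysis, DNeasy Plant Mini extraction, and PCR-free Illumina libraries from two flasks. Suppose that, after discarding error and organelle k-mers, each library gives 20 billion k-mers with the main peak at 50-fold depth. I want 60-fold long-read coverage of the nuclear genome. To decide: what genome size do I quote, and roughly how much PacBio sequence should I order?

Let's start with what the histogram counts. Each position in the genome contributes about 50 k-mers, so we divide 20 billion by 50 and get 400 million bases. We do that separately for each library, since pooling would double both the total and the peak depth. Repeats are included as long as we haven't truncated the high-count tail, and because vegetative Mesostigma is regarded as haploid, we can reasonably take the main peak as single-copy sequence.

Now, could some of that DNA belong to bacteria or a virus that microscopy missed? Our extraction would recover it, so let's see how much it would take. A 5 Mb bacterium hiding under the 50-fold peak would contribute 250 million k-mers, only about 1% of the total. To supply even a tenth, it would need roughly 400-fold depth, where it would form its own peak. A virus, with its much smaller genome, would need thousands-fold depth or more. Neither has enough distinct sequence to create a main peak spanning hundreds of megabases.

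We can also think of that in cells. A 400-fold bacterial peak means about eight bacterial genomes per algal genome, in both flasks, from an axenic stock grown in sterile medium and checked under the microscope. That is unlikely, and any trace contamination that escaped us would be too small to change the order.

So we quote a haploid nuclear genome of about 400 Mb, described as a k-mer estimate. For 60-fold coverage, we multiply 400 Mb by 60 and get 24 Gb of usable nuclear PacBio sequence, specified as HiFi yield if that is the read type we want. Organelle reads come on top, and the fraction discarded from the Illumina data gives us a rough guide. If that was 10 to 20%, we order about 27 to 30 Gb in total.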